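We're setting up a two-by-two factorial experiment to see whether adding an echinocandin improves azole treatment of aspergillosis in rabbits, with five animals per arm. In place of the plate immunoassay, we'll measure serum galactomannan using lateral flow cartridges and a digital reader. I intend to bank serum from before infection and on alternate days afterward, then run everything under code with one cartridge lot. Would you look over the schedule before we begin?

Run the pre-infection cartridges straight away, and assign arms only once you have the readings. Healthy rabbits sometimes carry persistently high galactomannan, and you cannot count on a different reader to remove that signal. Two such animals in the combination arm could hide a real benefit. Subtracting their baselines is unreliable when background masks change, and excluding them at the end would leave you with three.

Test everyone during acclimatization, before any catheter surgery. Define eligibility beforehand, using your kit's serum threshold as a starting point and checking it in uninfected rabbits. Redraw positives and swap in reserves for those that persist. Repeat the test within the day preceding inoculation, read it, and then randomize.

For twenty places, expect to screen 20/(1 − p), with p the proportion failing. A third failing would require about thirty, but little is known about the rate, so measure it in your first shipment.

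Bank the later sera as planned, reserving cartridges from the same lot, and retain every animal that becomes positive only after inoculation.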